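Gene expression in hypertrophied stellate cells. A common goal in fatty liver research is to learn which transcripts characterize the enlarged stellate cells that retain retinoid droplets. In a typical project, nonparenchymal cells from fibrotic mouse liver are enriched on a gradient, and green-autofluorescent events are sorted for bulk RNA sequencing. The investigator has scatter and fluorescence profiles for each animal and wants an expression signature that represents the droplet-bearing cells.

Collect RNA from the medium side-scatter band of the green population, excluding everything above it. The highest-scatter cells may seem richest in droplets, but most are recovered opaque and without discrete droplets, so they would dominate the sample despite excellent fluorescence purity. Separate the bands with a linear scatter axis, using the 561 nm laser where available. Because the cutoff is not widely validated, locate it by viewing test-sorted cells. Only around half of the medium band will be intact, so count an aliquot and interpret the bulk signature as coming from a mixture.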